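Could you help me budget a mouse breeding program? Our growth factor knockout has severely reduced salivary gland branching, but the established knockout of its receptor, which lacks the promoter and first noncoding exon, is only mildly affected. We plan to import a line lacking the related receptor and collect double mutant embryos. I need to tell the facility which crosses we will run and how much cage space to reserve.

Hold off on the import. Your allele retains its coding sequence, so residual receptor could explain the mild defect and make those crosses unnecessary. Blot embryonic glands with wild-type and, if possible, confirmed null controls. Unless that settles it, budget first for a coding deletion and verify protein loss. Compare the frequency and severity of branching defects across that line, your current line, the growth factor knockout and wild type. If the new null matches the growth factor knockout, the gap is explained. Reserve double mutant cages only if it stays milder, and breed from the verified null.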